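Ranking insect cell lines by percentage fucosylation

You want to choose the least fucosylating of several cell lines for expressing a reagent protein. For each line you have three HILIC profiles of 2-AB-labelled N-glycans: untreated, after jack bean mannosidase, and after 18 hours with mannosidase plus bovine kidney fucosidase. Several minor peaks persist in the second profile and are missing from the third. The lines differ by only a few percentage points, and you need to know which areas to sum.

Likely source of error: Summing everything lost in the third profile can inflate the totals and reorder the lines. The fucosidase may contain up to roughly 0.2% β-N-acetylglucosaminidase, which can apparently uncap GlcNAc-terminated glycans during a long incubation and expose them to mannosidase. A line rich in hybrid glycans would then look more fucosylated than it is.

Remedy:

1. Hold these peaks out of the sum.
2. Treat a fresh aliquot with glucosaminidase alone. Movement relative to the untreated profile indicates terminal GlcNAc, without excluding fucose.
3. Measure each peak's mass. Admit it only if its composition includes fucose (146.06 Da, compared with 203.08 Da for GlcNAc).
4. Calculate 100 × confirmed fucosylated area ÷ total glycan area. Take both from the untreated profile, because mannosidase alone can remove much of an apparently resistant peak. Include confirmed fucosylated peaks that mannosidase digested.
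5. Postpone the choice if unresolved peaks could change the ranking.

Prevention: Contamination varies by lot, and its role is inferred. Check yours for GlcNAc removal from a non-fucosylated standard under matching conditions, or use recombinant fucosidase.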